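To follow metabolism without removing tissue, researchers assign magnetic resonance peaks to compounds. The peak that means myo-inositol in the brain is probably mostly glycine in mouse lumbar spinal cord, so the customary label can overstate myo-inositol.

To count large bacterial plasmids, researchers count gel bands. Yet a circle opened by a nuclease can land on a linear plasmid of similar length, and two are recorded as one. Both methods locate things along a single axis, where different things can coincide.

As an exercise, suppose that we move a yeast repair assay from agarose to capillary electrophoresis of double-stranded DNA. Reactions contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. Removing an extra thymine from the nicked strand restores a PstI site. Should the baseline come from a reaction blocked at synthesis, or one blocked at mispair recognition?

The solution starts from the fact that a capillary also has just one axis, length. Repaired DNA is the expected occupant of the product peaks, while unrepaired DNA can hide there like the glycine or the opened circle. PstI nicks its insertion-free strand, and a close Mlh1-Pms1 nick in the other strand splits it without synthesis. Since this precedes loading, expect the new instrument to overestimate repair too. There is no separate resonance to consult, so the check must come from a control reaction.

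Block synthesis by omitting polymerase alone. Keep Msh2-Msh6, the remaining proteins, nucleotides and metals, subtract the resulting percent cleaved, and report both raw values.

Blocking recognition by omitting Msh2-Msh6 should prevent the very nicks you need to measure. It can also increase strand displacement and overestimate background, so don't subtract that value. Test recognition separately with Msh2-Msh6(F337A), whose mispair binding is defective but which still limits displacement.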